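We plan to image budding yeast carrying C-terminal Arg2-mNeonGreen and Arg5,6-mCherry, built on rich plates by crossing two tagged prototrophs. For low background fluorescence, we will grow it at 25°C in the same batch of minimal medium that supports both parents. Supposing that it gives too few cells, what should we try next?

Most people would blame the medium, but yours supports both parents. What is new is that two bulky labels meet in one enzyme assembly, where separately tolerable changes can accumulate. Even a short tail can alter function: in yeast rescue screens, it can let a protein cure a defect that the native form cannot. Your labels could be cutting off arginine supply, so a larger inoculum would merely give you more starving cells.

C-terminal tags on Arg2 and Arg5,6 can jointly cause arginine auxotrophy, probably by disrupting the assembly. Cleavage should leave Arg2's kinase partner untagged, but that does not protect it, and the vulnerable pair depends on genotype. Spot independent double-tagged isolates, both parents and a matched untagged strain on minimal medium with and without 1 mM arginine. If only the doubles need it, image the parents separately, or change a tag and retest. Avoid imaging supplemented cells, because arginine represses this pathway.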